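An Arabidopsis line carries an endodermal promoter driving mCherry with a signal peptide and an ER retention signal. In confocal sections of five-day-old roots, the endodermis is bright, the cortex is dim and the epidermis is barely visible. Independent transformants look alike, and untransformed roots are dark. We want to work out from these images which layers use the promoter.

Begin with where a cell's fluorescence comes from. After subtracting background,

signal = ER protein + free protein + optical spillover.

ER protein generally stays where it was made. Free mCherry can arise too, possibly through an internal start codon or incomplete targeting, and at about 27 kDa it crosses plasmodesmata. It therefore fades outward from the endodermis, just as graded transcription would. Every transformant shares this possibility, and untransformed roots measure only background.

Total intensity cannot separate the terms, but location can. Take thin, high-magnification sections through cortical and epidermal nuclei, with exposure set for those cells. A network and a ring around a dark nucleus mean ER protein. A filled nucleus and cytoplasm mean free protein. Haze crossing cell boundaries suggests spillover.

It follows that only layers with clear ER signal count as expressing, allowing for inheritance through division. Free signal declining with distance probably arrived by movement, although weak expression remains possible. No established correction factor exists, so check the boundary with ER-targeted CFP from the same promoter at comparable sensitivity.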